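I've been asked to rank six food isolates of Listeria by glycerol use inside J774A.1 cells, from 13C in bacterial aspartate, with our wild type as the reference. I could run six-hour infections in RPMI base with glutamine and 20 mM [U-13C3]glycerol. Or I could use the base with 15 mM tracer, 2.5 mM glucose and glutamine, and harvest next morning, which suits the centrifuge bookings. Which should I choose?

What strikes me is that every strain depends on the same middleman for its label, and in one version the middleman has something else to eat. A cell with its regular fuel to hand may stop importing a substitute. Everything downstream would then read zero, and real differences would vanish.

For me, that means macrophages on glucose passing no labelled glycerol to any isolate. The overnight version would give a six-way tie at baseline, and I might write off the whole panel as non-users. The microscope wouldn't warn me, since the cells stay healthy in that mixture.

And 2.5 mM really can be enough to wipe out labelling in this line, in host protein as well as bacterial, probably through reduced uptake. So I'll take the short version and rebook the centrifuge. The cells get glucose until infection, then a wash and glucose-free RPMI with 20 mM labelled glycerol and 2 mM glutamine, for about six hours only, to limit the harm. I'll consider a blank isolate different only if its host fraction and the wild-type control are both labelled.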